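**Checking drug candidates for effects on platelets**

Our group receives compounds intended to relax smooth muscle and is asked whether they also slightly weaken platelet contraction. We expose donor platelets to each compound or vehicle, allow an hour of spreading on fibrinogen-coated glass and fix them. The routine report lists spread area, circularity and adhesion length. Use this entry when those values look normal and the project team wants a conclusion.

1. Withhold a negative verdict, because platelets pulling with about half their usual force can look normal. Mild myosin inhibition shows in how tightly their structures are packed.
2. Include 3 µM blebbistatin as a benchmark. Stain and image each donor's samples together with identical settings, since these affect every signal.
3. Record phalloidin and myosin IIA by STED. Divide background-subtracted integrated intensity across each bundle by its full width at half maximum, and take median myosin cluster intensity at a fixed threshold. Looser packing lowers both.
4. Record vinculin by STORM on separate coverslips, with consistent blinking correction. Run DBSCAN inside adhesions, starting at 17 nm and 15 points, and check these settings on controls. Measure cluster area and localisations divided by area, because clusters grow larger and sparser while adhesion length hardly moves.
5. Choose regions blind in 20 to 50 cells per condition. Compare paired donor summaries, because donors are the independent replicates.
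6. Verify hits on microposts. Packing is an indirect indicator with thin supporting evidence, and new compounds need validation.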